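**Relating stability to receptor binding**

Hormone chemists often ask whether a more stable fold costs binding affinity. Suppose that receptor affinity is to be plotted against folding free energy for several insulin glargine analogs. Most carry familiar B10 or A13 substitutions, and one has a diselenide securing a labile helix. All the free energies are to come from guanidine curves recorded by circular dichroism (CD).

The diselenide point needs extra work before it can support a trend. Its two-state CD fit implies that core hydrogen exchange should slow about fivefold, whereas the most protected amide slows by less than a factor of 1.5. That places the analog either about 1 kcal/mol from its parent or within about a quarter of that distance, which can alter the slope. Separate helix unfolding may enlarge the fitted gain, or exchange through partial openings may miss a true one.

Collect CD curves and NMR exchange rates for this analog and its parent in a common buffer, at one pH and temperature, with dimerization minimized. Convert the slowest core amide's rates to an energy using ΔΔG = RT ln(k_parent/k_analog). If this matches the CD gain within error, plot the CD value.

Keep the CD values for the B10 and A13 analogs, where the techniques agree in practice. If the bridged analog's estimates diverge, plot both, fit the trend with each, and draw only the conclusions that survive both placements.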